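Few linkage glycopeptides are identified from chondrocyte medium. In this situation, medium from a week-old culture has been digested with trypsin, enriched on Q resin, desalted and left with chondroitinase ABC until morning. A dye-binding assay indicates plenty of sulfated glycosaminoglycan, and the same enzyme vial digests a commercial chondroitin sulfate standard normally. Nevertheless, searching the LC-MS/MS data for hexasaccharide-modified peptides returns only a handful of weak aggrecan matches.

Suspect inhibition by nucleic acids, which Q resin collects alongside the glycopeptides. A clean standard cannot reveal this. The inhibited lyase may leave one extra disaccharide on most peptides, putting them 379.1115 Da above the expected mass, or 459.0683 Da with another sulfate.

To correct the preparation, incubate desalted eluate with benzonase (two hours, 37 °C) in 50 mM Tris-HCl at pH 8.0 with 2 mM MgCl2 and 1 mM CaCl2. Stop the reaction with heat, clear the digested nucleic acids by ultrafiltration, and then apply the lyase.

To rescue data already acquired, set the serine mass shift to 993.2809 + 379.1115n + 79.9568s Da. Let n, the number of extra disaccharides, run from zero to four, vary the sulfate number s, and offer sialic acid at 291.0954 Da. Octasaccharides may supply most matches.

To confirm the diagnosis, run treated and untreated portions side by side, combining charge states, adducts and sulfate losses for each remnant length. Nuclease should raise the hexasaccharide share. This check matters because the effect in tryptic samples is expected rather than demonstrated.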